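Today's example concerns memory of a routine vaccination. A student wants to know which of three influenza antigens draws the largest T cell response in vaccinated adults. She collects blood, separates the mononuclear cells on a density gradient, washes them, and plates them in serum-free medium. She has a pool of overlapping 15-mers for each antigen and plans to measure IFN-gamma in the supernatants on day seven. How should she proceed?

The cells have been washed free of plasma, and that is the detail an immunologist would pick out. Peptides and a seven-day incubation are a worrying combination in diluted whole blood. There, proteases probably destroy the peptides before they can sustain a proliferating response, and a good antigen can appear unrecognized. For that assay, you would order recombinant protein. But our student is culturing isolated cells, for which peptide pools are a standard stimulus. She can use what she has.

Let us walk through the work. First, she counts the cells, checks their viability, and puts the same number in every well, say two hundred thousand in 200 microliters.

Second, she adds each pool to replicate wells at the same concentration per peptide. One microgram per milliliter is a common starting point.

Third, she sets up controls for every donor. Medium containing the same amount of peptide solvent gives the background. A mitogen shows that the cells can respond. A known recall antigen, also supplied as peptides, shows that this format works in her cultures, which the mitogen cannot tell her.

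Fourth, she incubates the plates for seven days at 37°C in five percent carbon dioxide, collects the supernatants, and runs her ELISA, diluting any samples that exceed the standard curve.

Finally, she subtracts each donor's background, applies a threshold chosen beforehand, and compares the three antigens within donors. All three share one format, so she can rank them in the usual way.

I should add that the evidence on the whole blood problem is thin, labs disagree about it, and few direct comparisons include isolated cells. She can check her own system by confirming that donors who recognize the control pool overnight also respond on day seven. With that routine control in place, she goes ahead as planned.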